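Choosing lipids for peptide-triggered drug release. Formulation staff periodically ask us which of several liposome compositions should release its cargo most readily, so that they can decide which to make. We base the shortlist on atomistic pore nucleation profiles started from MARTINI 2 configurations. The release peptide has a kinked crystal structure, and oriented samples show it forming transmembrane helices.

1. Make every residue helical before building pores. Preserving the kink as a hinge can trap U-shaped peptides that survive backmapping and inflate pore costs by tens of kJ/mol.
2. Count folded and spanning peptides in each composition, before and after backmapping, because affected profiles still look converged.
3. Rebuild affected systems before shortlisting. The penalty varies with the lipids, so it need not cancel between formulations.
4. Check the leading candidates with a hinged build if affordable, reporting it separately. Findings differ between labs, and this default may not transfer.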